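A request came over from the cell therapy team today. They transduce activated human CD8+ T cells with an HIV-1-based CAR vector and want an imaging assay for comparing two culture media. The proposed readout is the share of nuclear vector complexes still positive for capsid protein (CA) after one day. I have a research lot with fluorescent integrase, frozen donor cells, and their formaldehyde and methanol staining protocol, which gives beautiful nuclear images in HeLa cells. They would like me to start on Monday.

Those HeLa images cannot qualify the assay for lymphocytes. Nuclear capsids wear a layer of CPSF6 that shuts antibodies out. Methanol alone overcomes this in HeLa-derived cells, but SupT1 and primary CD4+ T cells also need the competitor PF74. Nobody knows why they need both, and I cannot assume the answer for CD8+ cells. With incomplete staining, I could end up ranking the media by antibody access.

Monday will therefore be a pilot crossing PF74 or DMSO with methanol or no methanol. For the combined condition, I will add 15 µM PF74 at 22 hours and incubate for 2 hours at 37°C. Cells go onto coated glass still in drug, then into 4% formaldehyde for 15 minutes. A wash, 10 minutes of ice-cold methanol, a PBS rinse and blocking precede the CA antibody.

To accept a condition, I need integrase fluorescence to outlast the solvent, and PF74 to strip CPSF6 from nuclear spots while leaving CA outside the nucleus as bright as before. Stripping alone is insufficient evidence, so nuclear CA intensity will decide among the four conditions.

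The drug brings its own risks. It can break capsids open, expose their DNA and relocate complexes away from speckles, so I will test briefer incubations and take the shortest that unmasks fully. Some labs see nuclear spots disappear with it and others do not. Since that would alter my denominator, I will compare spots per nucleus with DMSO in each medium. Questions about position, shell integrity or exposed DNA get separate wells without PF74.

For analysis, I will find objects in three dimensions by integrase, then divide their mean CA signal by the average of glass-bound vector particles in the matching, identically stained DMSO sample. One object may hold several capsids, so my report will make no claim about CA per capsid.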